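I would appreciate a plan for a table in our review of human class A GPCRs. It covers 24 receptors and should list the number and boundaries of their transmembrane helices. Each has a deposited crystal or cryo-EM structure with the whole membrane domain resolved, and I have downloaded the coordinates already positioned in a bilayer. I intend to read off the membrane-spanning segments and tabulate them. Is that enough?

Yes, that is enough. Helix counts across a family become risky when they are predicted from sequence and trusted because of the predictor's general benchmark score. Similar sequences can trigger the same mistake again and again, even in a familiar fold. Every one of your receptors has an experimental structure covering the membrane domain, so no sequence predictor stands between the evidence and your count. Go ahead as you intended.

1. Choose one structure per receptor, favoring good resolution and a well-modeled membrane region. Record its accession and chain.
2. Identify the receptor itself, leaving aside G proteins, antibodies and any fusion partner added for structure determination.
3. Follow the chain from its N-terminus and count the helices that cross the bilayer. A kinked helix counts once. The short helix 8, which often lies along the cytosolic surface, does not cross and should not be counted.
4. Record the first and last residue of each segment. Decide whether you mean the whole helix or only the part inside the bilayer, and use that definition throughout.
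5. Convert the positions to the numbering of the reference sequence, because experimental constructs often contain tags or deletions.
6. State in the legend where the coordinates and membrane placement came from. Mention that the bilayer position is calculated, so boundaries may shift by a few residues.

Comparing predictors or building a consensus would add nothing to these counts. That would change if you extended the table to receptors without structures. Labs report mixed results on which programs count GPCR helices well, so you would then check several on well-characterized members of the relevant subfamilies, using your own pipeline. For the present 24, you can start filling in the table.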